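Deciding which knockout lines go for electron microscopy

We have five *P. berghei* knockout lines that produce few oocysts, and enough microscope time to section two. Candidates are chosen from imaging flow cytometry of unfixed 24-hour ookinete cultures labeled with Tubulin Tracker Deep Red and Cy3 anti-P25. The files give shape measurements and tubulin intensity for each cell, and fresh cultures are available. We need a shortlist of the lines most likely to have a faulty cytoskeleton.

**Base the shortlist on ookinetes treated with 250 µg/mL L-α-lysophosphatidylcholine for 2 minutes and washed before staining.** The dye enters 4-hour zygotes, but even wild-type ookinetes are nearly blank when intact. Ranking directly stained samples could therefore spend microscope time on background differences. Repeat such runs as follows.

1. Culture wild type beside the knockouts to show how normal cells label that day.
2. Prepare the working buffer, which is PBS plus 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA.
3. Disperse each harvest through a 26-gauge needle to obtain single cells, and split off a no-lipid control.
4. Apply the 2-minute treatment in working buffer to give the dye access, then wash in that buffer.
5. Incubate all samples in working buffer with 1:2000 tracker and the antibody for 45 minutes at room temperature.
6. Transfer to Dulbecco's PBS without calcium or magnesium, filter at 40 µm to prevent clogs, and run.
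7. Define populations by P25, followed by circularity and aspect ratio. A tubulin gate would hide unlabeled cells. Count round cells separately, as they may be either unfertilized females or arrested zygotes.
8. Verify that wild type gains peripheral staining over its no-lipid control. This matters because the evidence is sparse and other labs' findings are inconsistent. If labeling is rare, titrate dose and time to the gentlest combination that gives signal and preserves shape.
9. Record each line's labeled fraction, then compare its labeled cells with labeled wild type. Treatment works in only some cells, so darkness alone does not demonstrate a defect.
10. Shortlist lines whose labeled cells repeatedly show abnormal patterns. Use fixed-cell immunofluorescence to assess any line that stays dark, and regard defects as provisional until that or electron microscopy confirms them.

Use untreated cells for any follow-up gliding assay, because survival and movement after the lipid are unverified.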